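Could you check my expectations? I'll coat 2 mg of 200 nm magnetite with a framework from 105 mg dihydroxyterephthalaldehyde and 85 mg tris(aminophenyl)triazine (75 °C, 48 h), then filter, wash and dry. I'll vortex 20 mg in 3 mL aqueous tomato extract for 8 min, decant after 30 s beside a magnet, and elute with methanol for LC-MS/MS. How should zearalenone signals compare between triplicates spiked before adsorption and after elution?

The mass balance matters first. About 0.24 mmol of triamine limits the reaction with 0.63 mmol of dialdehyde, giving at most roughly 130 mg of framework on 2 mg of magnetite. The product is then about 1.5% magnetite, with a magnetisation near 1 emu/g against roughly 80 for the bare cores.

Evenly coated particles would be just over 1 μm across and move at roughly several micrometres per second beside a hand magnet. That covers a fraction of a millimetre in 30 s, whereas the tube is about a centimetre wide. Large aggregates containing cores could arrive in time, but much framework will probably nucleate without cores, and filtration keeps it in the product.

Binding capacity is a minor concern, since 20 mg of aromatic sorbent should readily take up trace zearalenone. However, any uncollected solid carries its bound zearalenone away on decanting.

Samples spiked before adsorption should therefore give substantially lower and more scattered signals than those spiked after elution. Ion suppression is shared and would not explain the gap. Check whether a suspension actually clears in 30 s. If it stays cloudy, centrifuge it, or remake the material with roughly 100 mg of magnetite and wash it magnetically.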